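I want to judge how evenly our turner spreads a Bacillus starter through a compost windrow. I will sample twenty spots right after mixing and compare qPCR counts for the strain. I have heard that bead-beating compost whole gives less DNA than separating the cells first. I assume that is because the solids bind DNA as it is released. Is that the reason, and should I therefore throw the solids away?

The effect is real on average for freshly added bacteria, but binding is only a possible explanation. The washes and spins themselves might be responsible. Do not discard your solids on that theory: in compost, the recipe that separates the cells and then returns the solids outperforms the cells-only one. Sediment is where you leave them out.

Wash 200 mg in 1800 µL of PBS with 5 mM EDTA for 5 minutes. Rewash in 200 µL of 0.125% trypsin for 5 minutes, then allow 5 more with 50 µL of 0.125% trypsin inhibitor. Follow both washes with 10 minutes at 500×g. Spin the pooled liquid for 30 minutes at 10,000×g, keeping all spins at 4 °C, and lyse pellet and solids together.

What one lab gains, another may not. Take triplicates from one well-mixed sample, and compare this recipe, its pellet alone, and washed compost lysed whole. Assay native 16S and your starter, including a dilution for inhibition.

Low yields make counts noisy, which can resemble poor mixing. Use the highest-yielding method at all twenty spots, and call the windrow uneven only if spots differ clearly more than replicate extractions do.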